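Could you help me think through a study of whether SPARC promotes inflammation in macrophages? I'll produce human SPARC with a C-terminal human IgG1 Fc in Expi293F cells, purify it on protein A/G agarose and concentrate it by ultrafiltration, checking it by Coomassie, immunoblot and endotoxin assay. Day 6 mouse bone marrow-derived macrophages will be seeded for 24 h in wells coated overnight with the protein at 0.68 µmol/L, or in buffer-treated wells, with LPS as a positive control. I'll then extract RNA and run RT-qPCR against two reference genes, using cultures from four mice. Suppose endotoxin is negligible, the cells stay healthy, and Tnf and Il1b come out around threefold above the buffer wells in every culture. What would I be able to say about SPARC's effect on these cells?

A consistent threefold rise in healthy cells with negligible endotoxin would show that the coated wells stimulate the macrophages. The difficulty is that those wells differ from the buffer wells in both SPARC and Fc.

Could the tag alone do this much? Here it could. Human IgG1 binds mouse activating Fcγ receptors well, and immobilising it on plastic creates a dense array that cross-links them, much as an immune complex does. That is a standard way to stimulate macrophages, and it can raise Tnf and Il1b by the amount you describe. Neither the LPS control nor replication across mice separates this from a SPARC effect.

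Add wells coated with identically prepared IgG1 Fc or an irrelevant Fc fusion, matching the bound Fc by ELISA. Ideally, also test untagged SPARC or a fusion with an Fc-silencing mutation such as LALA-PG.

As designed, you could say that immobilised SPARC–Fc raises Tnf and Il1b mRNA about threefold over buffer, but you could not yet attribute any of that increase to SPARC.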